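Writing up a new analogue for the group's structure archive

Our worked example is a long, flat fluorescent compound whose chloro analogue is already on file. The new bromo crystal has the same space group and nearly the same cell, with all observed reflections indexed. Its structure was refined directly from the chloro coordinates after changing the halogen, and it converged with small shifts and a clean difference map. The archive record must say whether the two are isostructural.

1. Note how the model was obtained, since this decides how much checking is needed. Similarity searches can mislead when they match only part of a crystal. XPac may find a 3-D construct among alternate molecules, and a 15-molecule Mercury cluster of flat molecules may cover just one double layer. Here, one set of coordinates, with the same symmetry and lattice, fits both diffraction data sets. That accounts for every molecule and fixes the stacking, so neither problem arises.

2. Run the routine comparisons to put numbers on the likeness. Use corresponding core atoms in XPac, and allow molecular differences in Mercury so that the halogen change is accepted. The default cluster will serve, because the refinement has already established the long-range arrangement.

3. Enter the dissimilarity index, the number of molecules overlaid and the root-mean-square deviation. Add the atom selection and tolerances, because the values depend on them.

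4. Record the pair as isostructural. Include both cells and name the starting model, so that later users can see the basis for the statement.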